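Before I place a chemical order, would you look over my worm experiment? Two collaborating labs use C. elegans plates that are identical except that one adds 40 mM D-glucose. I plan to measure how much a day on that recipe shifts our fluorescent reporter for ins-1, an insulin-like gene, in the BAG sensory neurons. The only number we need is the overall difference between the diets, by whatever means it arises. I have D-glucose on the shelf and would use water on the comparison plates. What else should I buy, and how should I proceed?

You need no other solutes. Glucose plates and water plates answer your question.

Additional controls matter when someone wants to divide a sugar response into an osmotic part and a remainder. The tempting control is L-glucose, the mirror form that cannot be metabolized. In C. elegans, however, a day on 40 mM L-glucose itself lowers the BAG ins-1 reporter, while equally concentrated sorbitol does not. Subtracting the L-glucose response would discard a nonosmotic effect, so that kind of project needs water, both glucoses and sorbitol together.

You want the overall difference between two diets. Any contribution from osmolarity, metabolism or feeding belongs in that number, so there is nothing to remove.

1. Pour 10 mL plates from one batch of agar, and make a sterile 1 M stock of D-glucose.
2. Spread 400 µL of stock on half the plates, for about 40 mM, and 400 µL of sterile water on the rest.
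3. Allow 24 hours for drying. Add E. coli OP50 as food and keep the plates at room temperature for two nights.
4. Divide mid-fourth-stage larvae from one population between the diets, and incubate them for 24 hours at 20°C.
5. Image the BAG neurons with fixed settings, alternating between groups, and measure fluorescence with the group names hidden.
6. Repeat on independent days. For each day, subtract the water mean from the glucose mean, then calculate the average difference and its confidence interval.

Expect a negative difference, because this diet lowers the reporter in these neurons. Describe it to both labs as the total effect of one day on 40 mM D-glucose. Leave the order as it is and start pouring the two sets of plates.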